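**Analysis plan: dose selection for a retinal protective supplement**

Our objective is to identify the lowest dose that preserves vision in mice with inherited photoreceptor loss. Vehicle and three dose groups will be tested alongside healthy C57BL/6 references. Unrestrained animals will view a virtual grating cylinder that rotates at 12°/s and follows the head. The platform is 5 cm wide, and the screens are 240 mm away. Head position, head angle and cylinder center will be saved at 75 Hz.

**Rationale.** Dose selection requires thresholds that reflect vision. Recentering with minimal lag can abruptly magnify stripes on one side and alarm a mouse as a looming object would. Its response displaces the cylinder again, sustaining an oscillation that could make an effective dose appear inadequate. Filtering the data afterward cannot undo this, so recentering will be deliberately slowed during acquisition.

**Stimulus control.** The center will equal the mean of the most recent N head positions, with the first valid position filling the initial buffer. N will start at 50, giving about 0.3 seconds of lag. Grating rotation and scored head angles will bypass the average. Speed-adaptive filters and dead zones are excluded because both transmit large, sudden displacements.

**Tuning before enrollment.** Evidence for the oscillation is qualitative, and no optimal window is established. We will therefore inspect head and center logs from live mice for abrupt movements that both follow and provoke shifts. N will be increased gradually until such bouts are absent, then fixed for every group. Replays cannot substitute, as they do not respond to the display. Any change in software, frame rate or latency will prompt a repeat check.

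**Geometric error.** We will approximate the maximum fractional spatial frequency error as head-to-center offset divided by 240 mm. A transient 12 mm offset corresponds to 5%.

**Acuity.** The response will be the proportion of frames with head velocity within 9°/s of stimulus velocity, minus the proportion from stationary gratings scored against the same trace. Acuity will be the half-maximum of a logistic fitted to the curve's falling limb. Reference mice should peak near 0.2 cycles/degree, with thresholds near 0.4.

**Decision.** Once these checks pass, we will compare each dose with vehicle using Dunnett's test, with one threshold per mouse, and select the lowest dose showing higher acuity.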